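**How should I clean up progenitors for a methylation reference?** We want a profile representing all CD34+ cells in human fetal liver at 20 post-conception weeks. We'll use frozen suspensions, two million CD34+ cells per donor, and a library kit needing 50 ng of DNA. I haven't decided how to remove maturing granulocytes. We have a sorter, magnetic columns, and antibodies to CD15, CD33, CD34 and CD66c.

**Best answer.** People usually fret about DNA input, but two million cells provide micrograms.

Think instead about choosing what to discard by markers whose selectivity you know from adults. At other stages, wanted cells can display the same molecules. Even a change of state can do it: CC1, normally used to recognise nerve-insulating cells, can label neurons in freshly injured spinal cord. If your granulocyte antibody also catches progenitors, you will publish a subset's methylation as that of the whole population.

CD66c looks like the natural choice, but both it and CD33 stain a substantial fraction of second-trimester liver CD34+ cells, perhaps the majority. Sort live CD34+ singlets directly, which leaves the CD34-negative maturing granulocytes behind. If you want further exclusion, first test every candidate, CD15 included, in its own channel against CD34, CD38, CD45RA, CD90 and CD49f, with fetal fluorescence-minus-one controls. Accept only antibodies that spare virtually all CD34+ cells, including those with a stem cell phenotype.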